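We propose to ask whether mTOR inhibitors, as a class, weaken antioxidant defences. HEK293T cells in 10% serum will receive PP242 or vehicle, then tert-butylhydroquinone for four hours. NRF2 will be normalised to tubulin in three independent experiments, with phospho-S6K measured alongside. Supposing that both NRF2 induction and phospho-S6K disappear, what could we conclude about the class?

Review: A claim about a whole class rests here on one member. When a drug disturbs a second process feeding the same readout, subtraction charges both effects to the intended target, and replication faithfully repeats the error. Neurophysiologists meet this when blockers of one calcium channel type also shrink the voltage spike that opens the others, probably exaggerating that channel's share of calcium entry.

Here, any other action of PP242 that lowers NRF2 would be blamed on mTOR, and unrelated inhibitors would inherit an undeserved warning. Losing phospho-S6K shows only that mTORC1 was inhibited too.

The concern is concrete. PP242 can abolish NRF2 induction in HEK293T cells when Torin1, rapamycin and starvation do not, which probably reflects another target. Rapid NRF2 turnover is no proof that mTORC1 is needed. Findings vary between labs, so please test those three treatments beside PP242, each with and without activator. Torin1 matters most, being a chemically distinct active-site inhibitor. Begin at 250 nM and match suppression of phospho-S6K and phospho-4E-BP1. If both drugs block induction, seek genetic confirmation. With the present design, conclude only that PP242 prevents induction, possibly independently of mTOR.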